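This method is for measuring glycocalyx on excised vessels by colloidal-probe atomic force microscopy. On unfixed mouse aorta, pooling brush-model fits can mix two kinds of site. Covered patches give long brushes and deep moduli near 1 kPa, while patches with missing or strongly depleted glycocalyx give short brushes and moduli roughly five times higher. Averaging them pulls length down and modulus up, according to the depleted share, so lost coverage can resemble thinning.

The short length probably arises because the model reads a cell's stiffening with depth as a brush, although a thin or collapsed coat could make it partly real.

Before pooling, plot log deep modulus against log brush length L for a few hundred curves. If two clusters appear, compare pooled results with those from the long, soft cluster, and digest a paired sample with hyaluronidase (5 U/ml, 2 h). Curves should shift into the short, stiff cluster while both centers stay similar; otherwise, stain for glycocalyx before calling sites depleted.

One way to obtain the fits uses a 4.5 µm diameter sphere, loaded to 0.5 nN at 0.9 µm/s, on grids with 3 µm spacing. Fit the Hertz model, F = (16/9)E√R δ^(3/2), near contact for the shallow modulus and near maximum load for the deep modulus, where R is probe radius and δ is indentation. From the deep fit and its contact position Z₀, calculate separation h = Z₀ − Z + d + δ, where d is deflection and piezo position Z increases toward the sample. Then fit F = 50k_BT R N^(3/2) L exp(−2πh/L) over 0.2 < h/L < 0.9, where N is grafting density and k_BT is thermal energy.

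If the clusters track glycocalyx loss, try classification first. One way is to fit a two-component Gaussian mixture to log deep modulus and log L, keeping the best of 1000 random starts of up to 500 iterations. Assign each curve to its likelier component. Report the covered fraction separately, and take L and N only from covered sites. For cell stiffness, one option is the deep modulus on covered sites and the shallow modulus on depleted ones.

This patchiness occurs in healthy and diabetic mouse aorta at room temperature, although young, healthy tissue can be almost entirely covered. The plot is cheap, so make it for other vessels, species, cultured monolayers and probe settings too. By default, pool when it shows one long, soft cluster, and try classification when it shows two that pass the check.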